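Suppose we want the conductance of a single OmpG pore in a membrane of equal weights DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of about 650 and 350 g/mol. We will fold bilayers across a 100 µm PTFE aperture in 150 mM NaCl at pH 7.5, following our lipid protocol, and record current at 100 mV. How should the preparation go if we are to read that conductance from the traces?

Current crosses by two parallel routes, so I = V(G_pore + G_leak). The pore's conductance is the insertion step divided by V, and reading that step cleanly requires a small, steady leak. Taking 10 pA at 100 mV as a working ceiling gives G_leak < 0.1 nS.

The leak depends on how the aperture was oiled. A lipid protocol may specify 1:1 hexadecane/silicone oil at 2% v/v in pentane. That seals pure DPhPC, but this blend leaks with it. With 4% hexadecane alone, the blend seals well enough to resolve single pores. Either the silicone or the mixture's smaller supply of hexadecane could be responsible, and the following preparation covers both.

As a precaution, take a film and chamber free of silicone residue. Apply one drop of 4% v/v hexadecane in pentane, with no silicone oil, and allow two minutes for evaporation. Fold the membrane from the blend at 5 mg/mL in pentane.

An oil plug also gives a small G_leak, so measure capacitance too. Add OmpG once you have a bilayer below 0.1 nS.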